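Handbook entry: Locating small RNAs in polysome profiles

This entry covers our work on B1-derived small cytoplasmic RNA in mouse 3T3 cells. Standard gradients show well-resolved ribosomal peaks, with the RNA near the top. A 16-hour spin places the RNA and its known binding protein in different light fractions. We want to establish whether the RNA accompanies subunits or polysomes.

The RNA has parted from its own binding protein, which suggests that complexes are dissociating during handling. Ribosome contacts could be lost too, and preserving them may take unusually strong fixation.

1. Treat two 80% confluent 15 cm dishes per dose with 100 µg/mL cycloheximide for 5 minutes. Keep it present to hold ribosomes on mRNA.
2. Rock for 10 minutes at room temperature in serum-free medium with **2% methanol-free formaldehyde**, since mild doses can leave most contacts unsecured. Also run 0, 0.5, 1% and one dose above 2%, because this recipe has not been broadly validated.
3. Quench with 100 mM glycine, then promptly collect and wash in cold PBS to limit further reaction.
4. Lyse in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors, adding 0.5% each of Triton X-100 and deoxycholate.
5. **Sonicate on ice**, giving five 10-second microtip pulses near 30% output. Fixed cells need the force, and their polysomes tolerate it.
6. Remove debris with a cold 10-minute spin and a 0.45 µm filter, then separate on 10–50% sucrose.
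7. Release RNA by mixing 400 µL of fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour at 42°C and another at 55°C, then purify. Heat separate immunoblot aliquots at 95°C for 15 minutes.
8. Locate subunits by rRNA, because peaks will spread. **Select the dose by retention**, meaning target signal from 40S downward over total target signal. Use the plateau or the last dose with efficient lysis. Selecting the prettiest trace favors underfixation.
9. Test for indiscriminate cross-linking. The partner should track the target, eIF3 should remain at 40S, and an unrelated small RNA should stay light.
10. Confirm without fixative by blotting aptamer-tagged RNA and aptamer-only pulldowns for ribosomal proteins. Record comigration, since fixation cannot give absolute occupancy.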